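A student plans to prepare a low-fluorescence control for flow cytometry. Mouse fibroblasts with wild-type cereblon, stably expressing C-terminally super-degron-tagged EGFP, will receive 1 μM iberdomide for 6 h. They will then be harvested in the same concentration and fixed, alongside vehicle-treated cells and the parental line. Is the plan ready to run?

Autofluorescence could be mistaken for residual EGFP, but the parental line supplies that background. The dose is more striking, since it far exceeds what is needed. Such a surplus can prolong an effect after treatment ends, perhaps through retained compound. With this reporter, washing out 0.1–1 μM gives a rise at 3 h and a fall by 6 h, even after another wash. Recovery experiments therefore use about 10 nM, which depletes nearly as fast and allows a sustained return to roughly 70%.

That difficulty requires living cells that are expected to rebuild the protein. These cells stay in drug until fixation, so there is no recovery to spoil. The student should proceed with 1 μM for 6 h, expecting about 5–9% of the vehicle signal after background subtraction.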